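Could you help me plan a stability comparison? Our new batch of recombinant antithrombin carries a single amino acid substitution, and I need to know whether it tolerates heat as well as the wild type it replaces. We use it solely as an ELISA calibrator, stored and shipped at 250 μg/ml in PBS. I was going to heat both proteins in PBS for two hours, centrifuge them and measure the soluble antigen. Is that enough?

Yes, it is. Buffer alone can miss a defect when the question concerns crowded surroundings, such as a cell's interior, and then you would also test both proteins in 30% Ficoll. Your calibrator spends its life in dilute PBS, so PBS is the right medium. Heat both proteins side by side at 250 μg/ml, in triplicate, across 37–70°C, with 2°C steps near the transition. Chill, spin and express supernatant antigen relative to each protein's 4°C control. Report the difference in midpoints with its confidence interval, as a result for that formulation.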